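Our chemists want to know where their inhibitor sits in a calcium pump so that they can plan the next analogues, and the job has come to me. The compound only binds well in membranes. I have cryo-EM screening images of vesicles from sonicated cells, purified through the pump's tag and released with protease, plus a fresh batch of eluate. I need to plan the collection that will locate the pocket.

These images are projections of everything in the ice, so small leftovers from affinity purification probably add noise that could obscure the pocket. Washing and spin concentration do not reliably remove them. Before collecting, I will run the eluate through Superose 6, pool the void peak, concentrate it and freeze immediately, keeping inhibitor present throughout. Vesicles bypass the pores while smaller material is delayed, which can greatly improve contrast and spreading. The evidence is limited, so I will also image uncolumned eluate, matching vesicle concentration and ice thickness.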